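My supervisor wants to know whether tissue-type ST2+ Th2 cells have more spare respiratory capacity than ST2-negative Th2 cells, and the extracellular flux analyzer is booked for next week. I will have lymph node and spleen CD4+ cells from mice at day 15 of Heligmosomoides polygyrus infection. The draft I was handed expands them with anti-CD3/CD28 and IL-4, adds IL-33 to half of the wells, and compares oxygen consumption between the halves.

Before thinking about oxygen, I need to be sure that one group will really be ST2+. These cells were primed in vivo, and anti-CD3/CD28 suppresses their ST2 despite IL-33. The draft would compare two mostly ST2-negative populations, so similar traces would tell me nothing about our question.

I will instead give total CD4+ cells five days in uncoated wells, at 0.5 million/mL in complete RPMI, with just 100 U/mL human IL-2 and 25 ng/mL mouse IL-33. Small IL-2-only and antibody-stimulated cultures will let me verify GATA3+ST2+FOXP3− counts and secreted amphiregulin.

Arginine stays at about 1.1 mM, and metabolic drugs must wait until the assay. Arginine withdrawal, rapamycin or blocked polyamine synthesis during culture would change which cells develop.

Because the analyzer averages over a mixed well, I will sort live ST2+ and ST2-negative Th2 cells, using the TSLP receptor in place of GATA3, and plate equal numbers. Then I can calculate maximal minus basal respiration for each mouse. My conclusion will apply to cultured cells that resemble tissue cells.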